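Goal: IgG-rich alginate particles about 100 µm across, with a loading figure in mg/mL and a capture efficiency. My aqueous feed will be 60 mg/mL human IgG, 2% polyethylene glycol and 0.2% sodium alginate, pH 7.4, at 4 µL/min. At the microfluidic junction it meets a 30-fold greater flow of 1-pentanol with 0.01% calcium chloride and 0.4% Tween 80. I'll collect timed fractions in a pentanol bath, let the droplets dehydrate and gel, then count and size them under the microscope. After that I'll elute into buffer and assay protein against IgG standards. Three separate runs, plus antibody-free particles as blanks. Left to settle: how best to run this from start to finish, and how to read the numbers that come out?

The feed delivers 0.24 mg IgG per minute against 120 µL/min of pentanol. That is about 3% water, below saturation, so droplets will shrink as calcium gels them. Could IgG escape first? A large, charged protein is practically insoluble in pentanol, and 0.4% nonionic Tween is a poor carrier for it, so water leaves and antibody stays.

Start with dry solvent, let the flows stabilize, and collect ten-minute fractions, each representing 2.4 mg IgG. Wait until diameters stop changing, then count and size a known aliquot in pentanol, tuning droplet size to finish near 100 µm. Remove the solvent, dissolve fully in citrate-containing buffer, and read absorbance at 280 nm against matched standards, subtracting the particle blanks.

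Capture efficiency is recovered IgG divided by IgG fed. Loading is recovered IgG divided by summed particle volume, about 0.52 nL per 100 µm sphere. Report both as mean and standard deviation across the three runs. Expect high capture and loading well above the feed concentration, roughly 480 mg/mL if droplet diameter halves.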